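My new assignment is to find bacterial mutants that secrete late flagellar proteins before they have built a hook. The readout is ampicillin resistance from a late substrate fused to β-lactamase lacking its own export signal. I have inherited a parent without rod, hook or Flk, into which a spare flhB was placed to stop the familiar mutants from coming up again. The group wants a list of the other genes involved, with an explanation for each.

What is left once the familiar class is gone? Only rare events remain, so I need ten or more independent cultures and about a billion cells plated from each.

Rare events include other ways into the periplasm. A prl change in secY lets Sec accept the fusion as it is, and I should be ready for that to explain half my colonies. If I sequenced only flagellar genes and the reporter, I might mistake those for a new regulator. My first test will therefore be a fliP deletion. Anything still resistant gets checked at secY and for a captured signal peptide. This also gives me my own proportion, which matters because the expected one is only a rough guide.

For the real flagellar mutants, I will start with fliQ, then fliP and fliR. A sluggish pore seems to give FliK time to reach FlhB with no structure present, though the timing is unproven. Such mutants should turn sensitive when I either delete fliK or restore flk, and most should export early reporters poorly. If one recessive allele dominates, I will cover it and select again.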